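Dear colleague,

One residue beyond the phosphoserine in a 14-3-3 binding tail helps both the partner and the kinase. Delete it, and cells show what looks like a collapse in affinity, although a synthetic, fully phosphorylated version binds only moderately more weakly.

Similarly, depleting Sec22b to stop traffic from the endoplasmic reticulum can also deplete endosomes carrying the enzyme IRAP, possibly by misrouting. Both support antigen presentation, so the traffic may be overrated. In each case, one intervention causes two losses that are counted as one.

That brings me to your plan.

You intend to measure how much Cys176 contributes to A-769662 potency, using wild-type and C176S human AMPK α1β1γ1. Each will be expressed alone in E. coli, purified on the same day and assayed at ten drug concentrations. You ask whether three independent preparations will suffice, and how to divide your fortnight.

Your thiol is the intended loss, and a phosphate is the uncounted one, just as in the tail. Every replicate would repeat that bias, lending confidence to an inflated role for the cysteine.

C176S, though still activatable, lacks the roughly 60% β1-Ser108 autophosphorylation that wild-type acquires in bacteria, and this phosphate stabilises the drug pocket. Spend the first week establishing how long CaMKK2 and MgATP take to bring Thr172 and Ser108 to a plateau in both proteins. Treat every preparation accordingly and confirm occupancy by mass spectrometry. Then run three matched pairs, and let their scatter decide whether you need more.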